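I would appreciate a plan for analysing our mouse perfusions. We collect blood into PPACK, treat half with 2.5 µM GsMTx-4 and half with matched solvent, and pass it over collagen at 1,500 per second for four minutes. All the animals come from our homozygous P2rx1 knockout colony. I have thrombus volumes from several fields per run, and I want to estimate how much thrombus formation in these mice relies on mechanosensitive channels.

With wild-type blood, I would worry that GsMTx-4 was shrinking thrombi partly by inhibiting P2X1, and I would ask you to test it on top of the antagonist NF449. Your mice lack the gene for P2X1, however, so none of the drug's effect can pass through that receptor. The two conditions you already have are the right ones.

1. Segment every image with the same settings, using fields at matching distances from the inlet.
2. Average the fields to obtain one solvent volume and one treated volume for each mouse.
3. Work out the percentage reduction as 100 × (solvent volume − treated volume)/solvent volume.
4. Summarise those percentages with a confidence interval, and use a paired analysis with the animal as the experimental unit.

This gives you the GsMTx-4-sensitive fraction of thrombus volume in this strain. State the genotype beside the number, because the fraction could differ in wild-type animals. The peptide acts on more than one mechanosensitive channel, so leave the identity of the target open.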